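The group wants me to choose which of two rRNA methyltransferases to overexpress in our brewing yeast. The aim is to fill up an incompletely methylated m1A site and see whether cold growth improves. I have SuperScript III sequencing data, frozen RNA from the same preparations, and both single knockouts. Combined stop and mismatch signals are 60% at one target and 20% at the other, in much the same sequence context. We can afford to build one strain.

I recommend measuring both occupancies by LC-MS before choosing a gene. The 20% site looks as though it has more room to fill, but it could already be nearly saturated. Whenever reverse transcriptase inserts T opposite m1A and continues, that molecule is scored as unmethylated. The hidden share can vary greatly between positions despite similar flanks, so we could spend our only construct on a site with nothing to gain.

I will purify the relevant rRNA from the frozen parental preparation and both knockouts, digest it, and quantify nucleosides against an isotope-labelled internal standard. Multiplying m1A/A by the adenosines per molecule gives m1A per rRNA. Each knockout reveals the site that remains, and the two values should add up to the parent's.

I will pick the enzyme whose target falls clearly further below full occupancy, allowing about 10% measurement error. If both are nearly full, we should rethink the project.

A short synthetic standard would not settle this, since its response may differ from that of rRNA. Unequal detection is only thinly documented, but signal divided by measured occupancy will show whether it affects us.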